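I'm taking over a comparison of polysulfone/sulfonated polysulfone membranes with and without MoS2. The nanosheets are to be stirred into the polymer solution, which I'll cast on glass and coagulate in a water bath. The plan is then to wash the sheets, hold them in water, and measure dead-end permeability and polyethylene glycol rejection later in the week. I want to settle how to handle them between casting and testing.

The standard handling is to keep a membrane wet until it is tested, and that has a weakness when MoS2 is applied layer by layer on top of this kind of support. Such a coating, if never dried, can partly peel away in water. That is why those membranes get 10 minutes at 60 °C before immersion, at some cost in permeability.

My MoS2, though, goes into the casting solution. The polymer solidifies around the flakes, and the membrane forms as one piece. There is no deposited film resting on a support, so there is nothing for drying to press closer or for heat to anchor. An oven step would only cost me permeability, as it does even for plain support.

So the plan stands as written. I'll wash out the solvent and store both sets in water. On the test day, I'll mount them wet, precompress at 60 psi, and measure permeability and polyethylene glycol rejection at 40 psi, comparing the MoS2 blend directly with the unfilled membrane.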